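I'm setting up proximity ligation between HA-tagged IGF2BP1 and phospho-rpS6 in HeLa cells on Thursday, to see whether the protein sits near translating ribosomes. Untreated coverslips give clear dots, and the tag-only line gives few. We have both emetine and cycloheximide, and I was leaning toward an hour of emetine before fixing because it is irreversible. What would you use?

Use cycloheximide at 100 µg/ml for 15 minutes at 37 °C, and fix immediately. Irreversible stalling does not guarantee that IGF2BP1 stays attached. Emetine, like an hour of 200 µg/ml cycloheximide, can reduce dots while inducing phospho-eIF2α, which signals initiation arrest.

Evidence beyond one protein is lacking, so run vehicle coverslips and blot parallel wells for phosphorylated and total eIF2α. Keep the treatment if (treated − tag-only)/(vehicle − tag-only), in dots per cell, is near one and phosphorylation stays at baseline. Failing that, cut the dose or time, or skip the drug.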